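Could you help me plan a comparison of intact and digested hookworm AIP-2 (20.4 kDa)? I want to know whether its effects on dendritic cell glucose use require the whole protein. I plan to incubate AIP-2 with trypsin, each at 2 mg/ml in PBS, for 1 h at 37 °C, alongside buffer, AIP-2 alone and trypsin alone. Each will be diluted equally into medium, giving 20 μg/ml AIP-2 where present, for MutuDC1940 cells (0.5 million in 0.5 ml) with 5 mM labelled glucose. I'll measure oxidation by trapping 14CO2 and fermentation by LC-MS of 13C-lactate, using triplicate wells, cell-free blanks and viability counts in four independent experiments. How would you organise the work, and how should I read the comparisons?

AIP-2 starts at about 100 μM and reaches the cells at about 1 μM after a hundredfold dilution. Some could survive digestion, but an equal mass of trypsin is roughly 20 to 100 times the usual proportion, so substantial survival is unlikely. A 1% remnant would give 10 nM, which would reproduce the full effect only if the response were already saturated at a hundredth of the dose. A gel against an AIP-2 dilution series and a short dose-response curve can check that. The trypsin-only lane matters because trypsin runs nearby, at about 23 kDa. Nothing is removed, so all fragments, including any disulfide-linked ones, reach the cells.

Trypsin travels with them at 20 μg/ml and could cleave surface proteins. Serum, if present, should largely inhibit it, and the trypsin-only arm measures what remains, so the design already covers this.

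Downstream, some labelled CO2 stays dissolved until acidification, while lactate accumulates mainly in the medium. Sealed wells should therefore be acidified for trapping, with parallel wells supplying lactate and viability counts.

The plan is sound. For each of the four experiments, prepare all four mixtures together, retain gel samples, and add 5 μl per 0.5 ml well to one batch of cells. Run both tracers over the same interval, within the linear range, subtract cell-free blanks, convert using specific activity or enrichment, and normalise to viable cells. Compare intact AIP-2 with buffer and the digest with trypsin alone, then test the difference between those two effects separately for oxidation and fermentation. An effect lost on digestion means that activity needs structure or sequence that trypsin destroys, although a single domain might still suffice. An effect retained after confirmed digestion means that the whole protein is unnecessary, pointing to fragments or a protease-resistant contaminant such as endotoxin, which should be checked before crediting a peptide.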